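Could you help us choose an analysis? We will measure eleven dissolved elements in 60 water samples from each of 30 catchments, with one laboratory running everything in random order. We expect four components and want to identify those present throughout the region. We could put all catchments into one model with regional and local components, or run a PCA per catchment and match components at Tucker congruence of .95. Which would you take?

Analytical batch effects would be most people's first thought, but your single laboratory and random order keep them from tracking catchments. What separates your options is that the second estimates everything independently before asking what is equal. Estimates obtained that way scatter around the truth, each with its own errors and its own mixture of axes, and a strict similarity threshold reads the scatter as difference.

A weathering signature identical in all 30 catchments could therefore look like several local signatures, and you would go hunting for geological explanations. How often that would happen depends on your noise, which you could explore by simulation.

Take the joint model. Separately fitted components can be exactly shared and still frequently miss .95, even when rotated to agree as closely as possible. Standardize each element within catchments, constrain the regional components to identical loadings, and let the others differ among clusters of catchments. Run all five splits, from four regional components to none, using multiple starts. Plot explained variance against the number freed, and accept as regional those that remain constrained once further freedom buys almost nothing.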